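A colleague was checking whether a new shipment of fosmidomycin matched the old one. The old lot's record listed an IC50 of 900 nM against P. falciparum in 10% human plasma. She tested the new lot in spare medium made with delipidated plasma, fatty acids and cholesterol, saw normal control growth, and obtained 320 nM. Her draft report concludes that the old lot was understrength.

The plasma's lipids changed along with the lot. Even at 10%, plasma lets drug-treated parasites salvage a protective lipid, probably geranylgeraniol, which fatty acids and cholesterol cannot replace. Delipidation alone can lower the IC50 roughly threefold while leaving untreated growth normal. That figure is tentative, so she should test both lots together in whole and delipidated portions of one donor's plasma, comparing lots only within a medium. She should not label either delipidated plasma or lipid-rich albumin a salvage-free reference, because cultures in both retain some protection.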